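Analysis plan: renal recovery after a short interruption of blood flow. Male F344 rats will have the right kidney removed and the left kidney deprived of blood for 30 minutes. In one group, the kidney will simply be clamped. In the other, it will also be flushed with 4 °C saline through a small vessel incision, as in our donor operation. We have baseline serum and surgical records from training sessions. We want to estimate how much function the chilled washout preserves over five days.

We will test two-sided but expect saline to worsen and prolong injury. Clamping alone is mild at this duration, and chilling does not make an unbuffered fluid protective.

The groups will be sham, clamp only, incision and repair without flushing, and saline or histidine-tryptophan-ketoglutarate (HTK) preservation solution, each at 4 and 15 °C. All ischemic groups get 30 minutes. We expect similar harm from both saline temperatures, and the least flush injury from HTK at 4 °C.

A pilot will estimate the day 1 creatinine difference between cold saline and clamping, d, and its standard deviation, s. Each group needs about 16(s/d)² + 1 rats, plus losses, for 80% power at α = 0.05.

We will measure creatinine and urea at baseline and on days 1, 3 and 5. Separate animals will supply necrosis scores on those postoperative days, with the clearest separation expected on days 3–5. Shams should stay normal, and clamped rats should be recovering by day 3.

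Evidence is limited and laboratories disagree, so the pilot must also check the effect's direction.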